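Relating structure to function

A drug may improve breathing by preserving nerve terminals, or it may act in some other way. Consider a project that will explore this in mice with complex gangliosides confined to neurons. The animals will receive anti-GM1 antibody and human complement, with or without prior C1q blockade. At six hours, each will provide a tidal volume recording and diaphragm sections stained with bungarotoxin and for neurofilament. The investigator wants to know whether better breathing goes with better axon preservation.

The answer depends chiefly on how preservation is measured. Terminal neurofilament in this model is often fragmented but still stained at six hours. If tidal volume is plotted against neurofilament signal, the drug may seem to improve breathing without protecting axons, inviting a needless search for another mechanism. Retained signal in the fragments is the likely reason that software misses the protection, but a real loss obscured by staining variation, thresholds or small groups has not been excluded.

The structural variable should therefore come from shape. Before comparing treatments, define normal terminals as those with distinct, continuous branches, and abnormal ones as those with broken or absent staining, at any brightness. Identify endplates from bungarotoxin alone, with 100 or more per mouse a serviceable sample. Classify them blind to both treatment and breathing results, and express the normal terminals as a percentage of all those scored.

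Verify comparable antibody exposure and examine complement deposition as well. An association will not by itself prove cause, but to test for one, plot each mouse's tidal volume against its percentage of normal terminals.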